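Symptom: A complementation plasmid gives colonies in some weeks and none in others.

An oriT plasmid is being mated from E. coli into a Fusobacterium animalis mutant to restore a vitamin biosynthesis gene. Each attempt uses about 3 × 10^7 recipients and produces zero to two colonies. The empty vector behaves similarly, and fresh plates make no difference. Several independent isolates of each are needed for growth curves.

Action: Before mixing, put only the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash thoroughly. This can make transfer roughly four times as efficient, while a 42°C shock is unlikely to pay off. Also raise the input to around a billion recipients per plasmid, spread over separate matings. Untreated cells yield merely 10^-8 to 10^-7 transconjugants each, so small attempts often fail by chance. Because this advice rests on one strain, try ethanol, heat and no treatment on your mutant, monitor survival, and keep whichever repeatedly produces the most colonies.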